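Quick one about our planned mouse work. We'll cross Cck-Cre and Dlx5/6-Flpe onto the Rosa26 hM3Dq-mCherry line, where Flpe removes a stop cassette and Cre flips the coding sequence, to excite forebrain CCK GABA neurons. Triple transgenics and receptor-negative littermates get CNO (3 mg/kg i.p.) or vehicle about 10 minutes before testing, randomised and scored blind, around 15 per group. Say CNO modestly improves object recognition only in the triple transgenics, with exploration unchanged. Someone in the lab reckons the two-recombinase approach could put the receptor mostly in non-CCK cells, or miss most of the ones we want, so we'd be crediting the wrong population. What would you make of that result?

An improvement confined to triple transgenics given CNO argues against both a direct drug effect and a baseline genotype effect, while unchanged exploration argues against altered activity. If the conclusion were nevertheless wrong, the likeliest unseen step would be which cells recombined, since the behavioural controls cannot identify them.

For expression to lie mostly outside the intended population, the targeting would have to fail badly. The receptor requires both removal of the stop cassette and inversion of the coding sequence. Dlx5/6-Flpe restricts it to forebrain GABAergic lineages, excluding the many pyramidal cells that express Cck, and Cck-Cre restricts it within those lineages. Requiring both narrows expression, so a leak in one driver matters only where the other is also active.

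The realistic imperfection is that recombination is permanent. Cells with weak or transient Cck expression can carry the receptor, including some parvalbumin or VIP interneurons. The labelled population will therefore be broader than classical CCK basket cells, and a subset could contribute disproportionately. That limits claims about subtype, but gives little reason to expect a population mostly unrelated to Cck expression.

Missing most of the intended neurons is also unlikely with inherited drivers and a Rosa26 allele, which avoid the patchy coverage of viral injection. Moreover, incomplete coverage would generally weaken an effect. It would not create an improvement or change the identity of the cells that were activated.

The result is best taken as evidence that exciting forebrain CCK GABA neurons, as defined by this intersection, modestly improves object recognition. The colleague's scenario is unlikely to overturn that. Comparing mCherry with Cck and Gad1 transcripts in a few brains would document specificity and coverage. The claim should stay at the population level, without assigning the effect to basket cells, a particular region or CCK peptide release.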